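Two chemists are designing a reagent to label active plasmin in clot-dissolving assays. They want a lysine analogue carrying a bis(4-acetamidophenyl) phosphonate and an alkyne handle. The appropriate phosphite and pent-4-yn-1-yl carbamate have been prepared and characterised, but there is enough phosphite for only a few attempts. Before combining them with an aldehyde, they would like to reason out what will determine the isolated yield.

Product forms when the carbamate and aldehyde give an imine-type intermediate that the phosphite attacks. Yield therefore depends on how much aldehyde stays available.

In mono-Boc 5-aminopentanal, the nitrogen can reach the carbonyl to close a six-membered ring, diverting the aldehyde. A second Boc blocks this only while it stays attached. The Lewis acid may remove it, and although that explanation is unproven, the practical ceiling is about 5%.

The mask must thus withstand the catalyst and come off without harming aryl esters. Phthalimide is unreliable on the second count because it needs hydrazine. An azide satisfies both and tolerates the alkyne, making roughly 60–70% a reasonable hope. Examples are few, so test this ester on a small portion.

Accordingly, oxidise 5-azidopentan-1-ol, washed free of inorganic azide, with Dess-Martin periodinane. Keep these explosion-prone compounds small in scale and shielded, and avoid all distillation. Condense for 16 hours at room temperature using boron trifluoride etherate in acetonitrile, since the copper(II) triflate conditions for triphenyl phosphite cannot be assumed to transfer. Recover the amine with polymer-supported triphenylphosphine in THF over 72 hours, with water for hydrolysis.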